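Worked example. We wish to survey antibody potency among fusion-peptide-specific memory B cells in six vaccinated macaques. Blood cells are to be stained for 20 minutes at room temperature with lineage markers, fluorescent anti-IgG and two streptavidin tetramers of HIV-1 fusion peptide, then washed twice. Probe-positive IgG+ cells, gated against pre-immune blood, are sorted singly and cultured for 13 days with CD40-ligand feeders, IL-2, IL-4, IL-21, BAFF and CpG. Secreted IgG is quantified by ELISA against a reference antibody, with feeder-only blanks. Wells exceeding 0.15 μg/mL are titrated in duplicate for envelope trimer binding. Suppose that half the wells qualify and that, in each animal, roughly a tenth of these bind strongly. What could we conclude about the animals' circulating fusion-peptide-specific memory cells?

Let's follow one memory cell. For twenty minutes, anti-IgG and tetramers cluster its receptors, so it probably signals and internalises some of them. Could the best binders be so overstimulated that they die or never reach our secretion threshold? That would need a lasting, affinity-dependent effect. But anti-IgG engages every sorted cell regardless of affinity, free reagent is washed away, and the cell then spends thirteen days with CD40 ligand, IL-21 and BAFF. Antigen followed by help is its normal cue to divide and secrete, so substantial bias is unlikely. It changes state, but its antibody keeps essentially the same binding site.

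What about the half that don't qualify? Sorting injury and uneven clonal growth readily explain that yield, and neither depends much on specificity. For the true share to be a fifth, strong binders would have to qualify at less than half the rate of other cells, and nothing here suggests that.

So we can conclude that roughly a tenth of each animal's circulating, probe-positive IgG memory cells encode antibodies that bind trimer strongly, treating the qualifying wells as a reasonable sample. Whether those antibodies also neutralise requires a separate assay.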